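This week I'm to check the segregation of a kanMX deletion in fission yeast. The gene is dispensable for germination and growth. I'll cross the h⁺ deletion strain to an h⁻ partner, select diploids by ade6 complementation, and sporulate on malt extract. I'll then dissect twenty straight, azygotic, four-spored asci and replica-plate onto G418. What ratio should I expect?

Dead deletion spores would skew the count, but this gene isn't needed for viability.

Selecting for diploidy leaves mating type uncontrolled, and a hidden mixture misleads whenever all its members feed into one measurement. In bulk DNA profiles, these diploids contribute cells that express one mating type or mate, probably through switching. Such work needs nonswitching H1Δ17 parents and double selection for marked mat1 alleles.

My measurement, though, comes only from individual azygotic asci. A cell that never enters meiosis makes no ascus, and cells that mate make zygotic ones, which I won't pick. Neither can reach my count. I'll use the ordinary ade6 diploid, dissect as planned, and expect two resistant and two sensitive colonies per complete tetrad.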